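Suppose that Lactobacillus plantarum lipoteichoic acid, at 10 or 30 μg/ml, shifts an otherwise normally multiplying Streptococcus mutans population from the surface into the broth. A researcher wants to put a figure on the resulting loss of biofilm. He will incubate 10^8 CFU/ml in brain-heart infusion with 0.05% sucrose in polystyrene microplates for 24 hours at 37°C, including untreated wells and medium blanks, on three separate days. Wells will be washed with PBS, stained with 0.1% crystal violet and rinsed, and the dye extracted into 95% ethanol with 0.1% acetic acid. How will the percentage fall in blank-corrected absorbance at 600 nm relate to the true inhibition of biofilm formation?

Crystal violet reports the cells and matrix that remain attached, so the question is whether anything changes the signal independently of that biomass. The broth and sucrose support growth and glucan synthesis in both groups, while the blanks account for medium components and polystyrene that retain dye. Because multiplication is normal, a lower signal would not simply reflect fewer bacteria in the well.

Lipoteichoic acid deserves the closest look, since it is an anionic amphiphile that could stick to plastic or biofilm and bind the cationic dye, concealing some inhibition. A 200 μl well contains only 2 to 6 μg, however, and most should leave with the broth and PBS washes. To matter, the retained fraction would have to rival the dye binding of a 24-hour biofilm, which is already rich in anionic cell walls and DNA. A thin adsorbed film is unlikely to do so, except when almost no biofilm remains. A cell-free well containing lipoteichoic acid would measure its background on the plastic.

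Washing could exaggerate the effect if treated biofilm is more fragile. With gentle, uniform washing, though, what leaves is mainly suspended or loosely settled cells, which are precisely the population that should be excluded. The rinse removes free stain, and acidified ethanol recovers bound dye similarly from both groups. That little acid does not appreciably alter the dye's colour, and 600 nm lies close to its absorption maximum. A heavy control biofilm could exceed the reader's linear range and understate inhibition, but diluting the extracts resolves this.

The percentage fall in blank-corrected absorbance should therefore approximate the true percentage inhibition at both doses. It is calculated as 100 × (1 − corrected treated absorbance/corrected untreated absorbance), and it describes the loss of adherent biomass, including matrix, rather than an exact count of viable cells.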